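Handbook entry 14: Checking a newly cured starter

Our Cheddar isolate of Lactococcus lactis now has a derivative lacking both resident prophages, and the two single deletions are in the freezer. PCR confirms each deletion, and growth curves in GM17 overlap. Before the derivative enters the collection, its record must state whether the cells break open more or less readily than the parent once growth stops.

Resting suspensions clear as wall hydrolases digest the cells, a process the membrane may help restrain. Triton X-100 speeds clearing but permeabilizes that membrane, so it can hide a strain difference.

1. Grow at least three independent cultures per strain to OD600 0.6, to capture biological variation.
2. Pellet (5,000 × g, 15 minutes, 4 °C), wash once and resuspend to OD600 0.7 in 50 mM potassium phosphate, pH 7.0, to stop growth.
3. Incubate each with and without 0.05% Triton, on separate 30 °C and 37 °C plates. **Treat detergent-free 37 °C as a main comparison**, because plain buffer at 30 °C may give too little lysis.
4. Read every 15 minutes, extending slow runs. Calculate percentage lysis as 100 × (1 − ODt/OD0) from blank-corrected readings, which adjusts for starting density.
5. Compare strains within each condition against culture variation, since pooling dilutes a gap. Repeat another day, as evidence for this pattern is limited to one strain family.
6. Test the single deletions wherever a gap appears, then restore the implicated prophage, because curing can introduce other mutations.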